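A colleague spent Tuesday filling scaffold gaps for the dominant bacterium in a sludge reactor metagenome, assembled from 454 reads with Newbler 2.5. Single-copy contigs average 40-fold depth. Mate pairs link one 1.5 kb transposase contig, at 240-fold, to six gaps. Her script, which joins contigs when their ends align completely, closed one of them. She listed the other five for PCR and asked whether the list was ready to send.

A repeat contig is built from reads from several loci, and its tips can run on into the flanks of just one. The depth here suggests six copies, so a perfect fit at one gap and failure at five is what such tips could produce. The PCR order should wait.

She should run BLASTN with the 1,000 bases bordering each gap against all contigs, on both strands. Reasonable starting thresholds are identity above 95% and E below 1e-10, judged only on the aligned part. A correctly oriented hit that continues into the gap counts even with an unaligned repeat tip. There is no established maximum tip length, but a tip matching the flank of the closed gap would support this explanation.

At each remaining gap, she should cut off the disagreeing tips, retain the unique flanks, and only then build the consensus, using each overlap once. An untrimmed merge would import another locus's sequence, and concatenation could duplicate hundreds of bases. Finally, she should compare added lengths with the mate-pair estimates and remap the pairs across every join.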